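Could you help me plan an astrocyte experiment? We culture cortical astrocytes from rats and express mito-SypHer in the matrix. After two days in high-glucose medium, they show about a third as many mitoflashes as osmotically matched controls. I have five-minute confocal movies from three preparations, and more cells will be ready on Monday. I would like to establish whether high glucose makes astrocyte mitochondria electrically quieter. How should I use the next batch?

Record TMRM together with SypHer, and find your events in the TMRM channel. A flash is the pH response to a brief depolarization, and that response can fail while depolarizations continue. Your present movies cannot tell which has declined.

Image concurrently at 488 and 561 nm, at 37°C, taking at least one frame per second. Mark abrupt, reversible TMRM losses beyond baseline noise, counting each synchronous region once. Then open SypHer to confirm focus and look for a rise above noise starting within about one frame.

For each astrocyte, report depolarizations per minute and coupling, the fraction of depolarizations with a flash. Gather roughly 60–200 depolarizations per medium across at least three preparations. Only a lower depolarization rate supports "electrically quieter." Lower coupling points to the pH response, and calls for a check on apoptotic stress.

Results are mixed between labs and may not carry over to astrocytes. Start by titrating TMRM, confirming usable signals in both media, and checking that control coupling reaches about 90%.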